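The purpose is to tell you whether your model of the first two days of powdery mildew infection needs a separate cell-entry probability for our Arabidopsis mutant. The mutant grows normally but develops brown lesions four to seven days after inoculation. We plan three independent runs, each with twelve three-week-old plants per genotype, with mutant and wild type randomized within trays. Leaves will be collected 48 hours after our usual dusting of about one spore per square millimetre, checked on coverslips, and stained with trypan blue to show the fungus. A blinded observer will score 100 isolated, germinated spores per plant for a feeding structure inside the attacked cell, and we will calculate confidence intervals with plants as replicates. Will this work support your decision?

Lesions appearing at four to seven days do not tell me whether entry is altered, because a mutant can admit the fungus normally and only later kill the infected tissue. I therefore need a direct measurement at the right time. Powdery mildew usually penetrates and forms its first haustorium within about a day, so sampling at 48 hours allows for stragglers and matches the period in my model.

I would next ask whether the lesion response could distort that count. Dead plant cells take up trypan blue and can obscure a haustorium, but you are collecting at least two days before visible lesions. Heavy inoculation could also provoke defences in neighbouring cells. At one spore per square millimetre, however, attacks are typically hundreds of micrometres apart, a distance of several epidermal cells, and scoring isolated spores limits interference further. That density still provides enough material, since a three-week-old rosette has several hundred square millimetres of leaf.

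Differences in spore viability or delivery are also unlikely to masquerade as an entry effect. Counting only germinated spores removes dead inoculum from the denominator, randomizing within trays spreads uneven dusting across genotypes, and blinding protects the ambiguous calls. Scoring the feeding structure itself keeps entry separate from subsequent hyphal growth.

That leaves precision. With 100 spores, the sampling error for one plant is at most five percentage points. If biological variation raised the standard deviation among plants to ten points, 36 plants per genotype would give a standard error for the difference of about 2.4 points, or a 95% interval of roughly five points either way. Using plants as replicates avoids treating thousands of spores as independent, and three runs will show whether a difference repeats.

Yes, I am confident this will support the decision, either by revealing a difference that warrants a separate entry probability or by showing that any difference is small enough to use a shared one. Go ahead as planned.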